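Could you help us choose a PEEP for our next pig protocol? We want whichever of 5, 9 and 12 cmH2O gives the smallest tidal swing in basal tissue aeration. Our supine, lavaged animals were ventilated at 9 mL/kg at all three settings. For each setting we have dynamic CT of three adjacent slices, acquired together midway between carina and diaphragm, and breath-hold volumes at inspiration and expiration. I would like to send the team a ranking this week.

Most people would rank the settings by the raw density fall in the central slice. That could reward a setting simply for hiding more of its swing. At this level, pig lung grows denser towards the hila by approximately 3 HU/mm, and inspiration carries that denser tissue into view. Each fall is therefore probably conservative, by some 5–15 HU. If the hidden amount varies with PEEP, a close ranking could change.

Work through the following for every animal at every setting.

1. Segment the three dynamic slices, leaving out large vessels and bronchi in a uniform way. Small inclusions are enough to move the averages.
2. Fit a line to inspiratory mean density against position, with cranial as positive, to get g. Keep breath-hold images out of this fit, as they allow additional recruitment. Look carefully at the sign, because reports from other labs are mixed and your preparation may differ.
3. Map the expiratory volume onto the inspiratory volume by deformable registration. Once you have inspected the match, extract the slice's mean caudal displacement, d. Do not reuse one value across PEEP levels.
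4. Examine ventral, middle and dorsal bands individually. After lavage, the middle band usually travels furthest.
5. Calculate tissue change = observed change − g × d, with changes expressed as inspiration minus expiration. Suppose two settings read −70 and −74 HU, with displacements of 5 and 2 mm. At 3 HU/mm they become −85 and −80 HU, reversing their order.
6. Check this adjustment, which still lacks direct validation, by comparing tracked-tissue with fixed-plane changes in your volumes.

Send the team both rankings. If they disagree and the last check doesn't support the adjustment, leave those settings unranked. Make clear that the choice concerns this region, since estimating the whole lung's swing is a separate problem.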